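Homer immunostaining is very weak at many excitatory synapses on dorsal horn neurons expressing the gastrin-releasing peptide receptor (GRPR), and barely detectable at some. Yet by in situ hybridisation, their Homer1 mRNA is no lower than in neighbouring excitatory neurons. In practical experience, nearby synapses on other cells typically stain more strongly, and some GRPR spines show no clear Homer. A well-stained section and normal mRNA therefore give false reassurance, and counting Homer puncta is likely to miss synapses on these cells.

Low Homer protein is an untested explanation, and masking of the antibody's epitope remains possible.

For GRPR neurons, the recommended marker is Cre-dependent PSD95-tagRFP, a fluorescent postsynaptic label that does not depend on detecting Homer. It labels most spines and reveals sites where Homer is barely visible. Its counts have not been compared with Homer counts, and overexpressing PSD95 could itself alter synapses.

1. In GRPR-CreERT2 mice, co-inject AAV9.flex.PSD95-tagRFP (4.95 × 10⁹ gene copies) and the cell fill AAV8.flex.GFP (2.58 × 10⁸ gene copies) intraspinally, in 300 nl per site.
2. Give one or two 3 mg intraperitoneal doses of tamoxifen four to five days later, then wait two weeks before fixation.
3. Analyse only dendrites expressing both constructs, because some show just one.
4. Count tagRFP puncta within GFP-filled spines and shafts, keeping any presynaptic channel hidden during selection.
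5. Confirm that puncta face glutamatergic boutons, and compare spine density with fill-only controls.

Before relying on Homer in another population, stain fill-only sections for Homer and glutamatergic boutons, alongside a filled population known to stain well. Select bouton-facing spines with the Homer channel hidden, then score their staining. If target spines have faint or missing Homer more often than control spines, switch markers and validate the replacement. If nearly all stain clearly in both populations, keep Homer. If both stain poorly, troubleshoot the staining. This check detects the problem on spines without identifying its cause.

The weak staining is established for GRPR neurons in the mouse lumbar superficial dorsal horn, with one antibody and 4% formaldehyde fixation. Even there, many synapses are Homer-positive, and a clear punctum facing a bouton still supports an individual synapse. In practical experience, nearby neuropeptide FF neurons stain clearly. Keep Homer when the receiving cell's spines consistently stain well under your protocol, and use PSD95-tagRFP to count excitatory synapses on dorsal horn GRPR neurons.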